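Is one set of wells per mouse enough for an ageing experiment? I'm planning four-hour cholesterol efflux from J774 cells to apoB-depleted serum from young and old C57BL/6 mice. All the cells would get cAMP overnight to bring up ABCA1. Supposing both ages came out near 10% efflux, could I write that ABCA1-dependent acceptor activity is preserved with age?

No, you need a second set without cAMP for every mouse. In this system the cAMP-dependent portion is two percentage points or less, and at most around a fifth of the total. Your hypothetical 10% could be 8 plus 2 in young mice and 9.5 plus 0.5 in old ones, and you would never see it.

Give half your labelled cells 0.3 mM cpt-cAMP for 16-18 hours, leave the rest untreated, and run each serum in triplicate on both. Efflux is 100 × medium counts / (medium + cell counts), less that condition's serum-free blank. Treated minus untreated is your stand-in for ABCA1.

Add lipid-free apoA-I to both halves of the plate. If cAMP lifts its efflux severalfold, tiny serum differences don't indicate failed induction. If it barely does, sort out the cells or treatment first.

Let a pilot tell you how many wells and mice will resolve a fraction of a point, and keep negative differences. Then test young against old on the per-mouse differences, and publish both totals beside them.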